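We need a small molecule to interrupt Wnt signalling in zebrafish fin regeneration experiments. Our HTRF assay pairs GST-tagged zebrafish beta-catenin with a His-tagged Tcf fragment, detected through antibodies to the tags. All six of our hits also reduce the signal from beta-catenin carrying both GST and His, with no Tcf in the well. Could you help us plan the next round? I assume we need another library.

A proximity signal from a dual-tagged target can fall when a compound binds that target. Your six could therefore include real beta-catenin ligands, and a new library is premature.

1. Obtain His-GST, which tests the tags and detection without beta-catenin. Dilute your dual-tagged protein to match the screen's signal, and use His-GST at an equal concentration under identical antibody and buffer conditions.

2. Measure full curves in all three assays, inspecting donor emission for optical effects. Compute R as 10,000 times the 665 nm/620 nm emission ratio. Percent inhibition equals 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground).

3. Abandon a hit if His-GST responds at similar doses to the screen. If His-GST is unaffected, test binding to beta-catenin without GST by SPR or thermophoresis. This is the decision that could rescue your screen.

4. For binders, look for reduced native Tcf co-immunoprecipitation per unit of recovered beta-catenin, then reduced Wnt activity in cells.

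Experience with this pattern is sparse, and protein aggregation or denaturation could explain it, so finish these checks before treating fish.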